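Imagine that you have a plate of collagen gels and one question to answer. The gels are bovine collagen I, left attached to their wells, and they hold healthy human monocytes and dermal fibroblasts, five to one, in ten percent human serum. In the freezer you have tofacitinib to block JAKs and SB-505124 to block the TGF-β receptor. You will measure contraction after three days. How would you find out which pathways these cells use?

Each number you get from that plate is the sum of three days of cells signaling and pulling. When you add a drug, you're measuring what happens if you intervene at that particular moment. Most of us dose at the beginning and assume we've covered everything that follows.

Here that assumption fails. Give one micromolar tofacitinib at the beginning, and the gels still contract strongly. Give the same dose at twenty-four hours, and contraction is strongly inhibited. With only the first arm, you'd cross off JAK, and you'd be wrong. Five micromolar SB-505124 runs the other way. It reduces contraction if you add it straight away, but not if you wait a day.

You might suggest that JAK just comes on late. Perhaps, but then why wouldn't drug already in the well block it? Maybe the drug fades. Maybe blocking JAK early changes what the monocytes become, or the cells compensate. We don't know.

So build the plate like this. First, and most important, give each drug a starting arm and a separate twenty-four-hour arm, with vehicle alongside. Second, include tofacitinib at both times, plus a single dose matching that total, so you can tell timing from amount. Whether dosing twice is as good as waiting is an open question. Third, check viability when you read contraction at seventy-two hours. Fourth, before you believe a negative, confirm that phospho-STAT3 went down.

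Now read your plate. If the starting dose works with your cells, you needn't delay. If it fails, but delayed and repeated doses both work, suspect fading activity, and either wait or replenish. If nothing works, JAK stays on the table until you've shown phospho-STAT3 suppression. And if only the delayed dose works, leave those gels free of drug for the first day. For the model I've described, your working schedule is tofacitinib at twenty-four hours.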